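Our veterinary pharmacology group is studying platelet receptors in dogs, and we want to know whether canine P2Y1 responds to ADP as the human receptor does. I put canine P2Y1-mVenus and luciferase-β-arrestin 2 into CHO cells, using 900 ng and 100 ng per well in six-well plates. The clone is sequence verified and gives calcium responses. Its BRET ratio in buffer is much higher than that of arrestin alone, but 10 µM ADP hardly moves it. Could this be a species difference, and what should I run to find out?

Human P2Y1 can look just as unresponsive when highly expressed, so you cannot infer a species difference yet. Its ligand-independent activity loads it with arrestin in advance, and the ADP response appears only when there is less receptor. Your buffer reading suggests the same thing. That evidence comes from HEK293T cells, however, so you will need to check it for the dog receptor in CHO cells.

1. Make a wide dilution series for each species. Leave arrestin at 100 ng and try 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor, filling to 1,100 ng total with empty vector. Add an arrestin-only well. This step matters most, and the informative doses may be ones that seem implausibly small.

2. Expose separate aliquots to buffer, 10 µM ADP or 10 µM MRS2500, a P2Y1 inverse agonist, for 15 minutes.

3. Work out mVenus emission divided by luciferase emission. Your net baseline is buffer minus arrestin-only, and each drug's ΔBRET is drug minus buffer.

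4. Look for a changeover from a fall with MRS2500 at high doses to a rise with ADP at low doses. Select the dose giving the best reproducible rise for ADP curves. Keep a high dose if you also want inverse agonist potency.

5. Make sure luciferase counts stay even and the baseline tracks receptor dose. Measure mVenus fluorescence directly and plot the baseline against fluorescence divided by luminescence. Specific association should plateau, while free mVenus should give only a gentle line.

6. Recheck the baseline with 0.2 U/mL apyrase in separate wells. Persistence argues against released nucleotides without wholly ruling them out.

Then compare the species at similar measured expression within the responsive range, since equal DNA need not produce equal protein. Otherwise, the better-expressed receptor could appear to be the weaker arrestin recruiter simply because it had recruited more before you added ADP.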